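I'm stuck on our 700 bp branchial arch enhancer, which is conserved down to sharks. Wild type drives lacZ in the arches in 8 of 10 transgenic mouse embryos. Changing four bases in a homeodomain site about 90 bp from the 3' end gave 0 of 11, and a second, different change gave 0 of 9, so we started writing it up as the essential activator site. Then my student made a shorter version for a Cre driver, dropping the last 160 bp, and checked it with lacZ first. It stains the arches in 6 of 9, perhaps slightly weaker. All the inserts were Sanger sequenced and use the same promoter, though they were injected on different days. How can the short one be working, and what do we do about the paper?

Both results can be right, because damaging a site and removing its whole region are different tests. The substitutions may disrupt a local protein complex that then disables the whole enhancer, which is plausible in such a conserved element. Or the site may bind a real activator needed to overcome a repressor in the last 160 bp. Either way, truncation leaves a working core in the first 540 bp. Your data can't yet separate these.

Next likeliest is that the truncation supplies a substitute, either by creating a site at the new vector junction or by bringing upstream activators closer to the promoter. Both mutations creating a repressor site is less likely, since they differ, though they could cause the same disruption. Injection day and integration effects are poor explanations for 0 of 20 against 14 of 19, provided the negatives were genotyped, stage matched and properly stained.

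I'd proceed in this order:

1. Sequence the whole injected plasmids, confirm that the short one lacks the site, and scan the junction and both mutations for new motifs. Check the mutant embryos for ectopic staining, which would show that the reporter and stain worked.
2. In the full-length enhancer, invert 50 to 80 bp around the site, with and without a substitution, to change its context. Arch staining from both supports local disruption, ideally confirmed with different breakpoints. If both are silent, the test is uninformative.
3. Inject wild type and an original mutant alongside, aiming for about ten transgenics each and scoring blind. Targeted integration at H11 would help if you want to compare strength.
4. Before dismissing an activator, especially if inversion doesn't rescue, mutate neighboring sites alone and in the mutant background. Without obvious motifs, use roughly 40 bp substitutions, starting with blocks conserved in sharks. Stronger or restored staining suggests a repressor.
5. If nothing rescues, test the short version with a different junction and, separately, a neutral 160 bp spacer.

Hold the claim of an essential activator site, and include the truncation in the paper. You can already say that substitutions at the site silence the 700 bp reporter, while the first 540 bp is sufficient for arch expression beside a promoter. Whether the native gene needs the last 160 bp takes an endogenous deletion. If you must submit now, offer both models, but I'd wait for steps 2 and 4.

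Check the short version in sections and at other stages before making the Cre driver, because losing a repressor could broaden expression, and Cre records even transient activity.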